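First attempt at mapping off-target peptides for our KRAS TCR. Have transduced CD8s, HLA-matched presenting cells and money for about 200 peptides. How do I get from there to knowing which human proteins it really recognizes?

I'd map the recognition motif, search the proteome, then confirm natural processing. Buy in stages, since a full substitution scan would consume nearly your whole budget.

- Start with an alanine scan (about 10 peptides, using glycine for native alanines), plus wild-type KRAS. Read overnight IFNγ or CD137 near the mutant peptide's EC90.
- Test all remaining substitutions at the four or five most sensitive non-anchor positions (about 90 crude peptides).
- Search tolerated motifs with ScanProsite, then rank by NetMHCpan binding and normal tissue expression.
- Screen about 80 candidates at 1 to 10 µM, saving the remainder for purified hits to titrate.
- Express each hit's full-length protein in your presenting cells, then confirm with naturally expressing cells and a knockout.

Motif searches can miss unrelated peptides, so also test HLA-matched normal primary cells. For these and the naturally expressing cells, include a five-hour CD107a assay with an irrelevant TCR control before calling anything negative. Natural antigen levels may trigger degranulation with barely any cytokine.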